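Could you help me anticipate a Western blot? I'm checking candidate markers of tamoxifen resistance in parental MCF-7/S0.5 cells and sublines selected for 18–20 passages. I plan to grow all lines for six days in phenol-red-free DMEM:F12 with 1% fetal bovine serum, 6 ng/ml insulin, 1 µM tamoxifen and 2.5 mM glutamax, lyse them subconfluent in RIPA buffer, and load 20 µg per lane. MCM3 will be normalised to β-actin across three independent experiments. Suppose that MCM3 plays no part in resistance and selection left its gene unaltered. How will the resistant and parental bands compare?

Let's start with what each culture is doing on day six. The medium is identical, but the cells respond to it differently. The resistant sublines were selected to grow in tamoxifen, so they keep cycling. The parental cells still depend on oestrogen receptor signalling, and six days of 1 µM tamoxifen in only 1% serum should slow them markedly, with many accumulating in G0/G1. Harvesting subconfluent avoids crowding effects, but it does not prevent this drug-induced arrest.

Now we add MCM3. It is part of the replicative helicase, and its transcription is driven by E2F. When tamoxifen lowers cyclin D1, RB stays active, E2F output drops and less MCM3 is made. We therefore have a route to different band intensities that needs neither an altered MCM3 gene nor any role in resistance.

Would the effect be large enough to see? MCM proteins are abundant and fairly stable, so after a few hours we might notice little. Six days, however, allows substantial turnover, and MCM levels fall as cells leave the cycle. Loading 20 µg and normalising to β-actin will preserve that difference, because actin does not fall in step with replication proteins. It should also recur in all three experiments.

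So we should expect a stronger MCM3 band in the resistant sublines than in the parental cells, perhaps around twofold as a rough estimate, depending on how complete the arrest is. It would look like upregulation in resistance, although it would mainly reflect suppression in the treated parental cells. To separate these, we should add parental cells growing without tamoxifen, ideally run every line with and without the drug, and measure EdU incorporation or cyclin A alongside. Under your assumption, MCM3 should follow proliferation, and the gap should largely disappear between cultures cycling at similar rates.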